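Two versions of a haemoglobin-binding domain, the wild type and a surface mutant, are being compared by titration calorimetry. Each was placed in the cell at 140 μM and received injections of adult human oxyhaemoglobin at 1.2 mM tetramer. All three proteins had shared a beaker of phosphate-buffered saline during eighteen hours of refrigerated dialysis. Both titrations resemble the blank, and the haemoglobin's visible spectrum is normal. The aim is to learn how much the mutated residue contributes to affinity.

Each injection yields q = ΔH × Δn + q(blank), where Δn is the amount of new complex and the blank includes tetramer dissociation. Matching the blank therefore means that either ΔH or Δn is too small to detect.

Now Δn depends on undamaged protein. Millimolar oxyhaemoglobin autoxidises even when refrigerated, and the resulting oxidants probably modify contact residues overnight. The spectrum reports only on haem, so Δn can collapse unnoticed. These traces consequently cannot rank the variants.

Exposure can be reduced chemically or by cutting concentration and time, which gives two routes. Both need fresh proteins, since damage may be permanent.

For the first, include fresh 1 mM β-mercaptoethanol (70 μL per litre) throughout dialysis, repeat the titrations, and subtract haemoglobin injected into that dialysate. For the second, preferable with essential disulphides, gel-filter everything into one buffer and promptly inject 600–800 μM domain into 20–40 μM haemoglobin, subtracting a domain-into-buffer run.

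Support for the reductant is limited to one receptor system, so check that both routes give roughly similar wild-type affinities.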